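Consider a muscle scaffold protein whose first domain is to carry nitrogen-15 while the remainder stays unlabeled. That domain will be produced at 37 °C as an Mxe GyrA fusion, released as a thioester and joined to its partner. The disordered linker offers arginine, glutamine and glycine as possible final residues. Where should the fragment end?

Choose glycine. Cleavage tables prefer Arg, Gln and Lys, but these can lose nearly half the fusion to hydrolysis before harvest, leaving fragment that cannot ligate. Glycine tends to lose less than a tenth, yet gives good recovery with 200 mM MESNA in strongly buffered HEPES, pH 7.4, after at least 12 hours at room temperature. Because the evidence is narrow and laboratories disagree, verify the choice without isotope at 25 °C. Look for free intein on a thiol-free harvest gel, check the chitin beads for uncleaved fusion, and try a ligation near 1 mM.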